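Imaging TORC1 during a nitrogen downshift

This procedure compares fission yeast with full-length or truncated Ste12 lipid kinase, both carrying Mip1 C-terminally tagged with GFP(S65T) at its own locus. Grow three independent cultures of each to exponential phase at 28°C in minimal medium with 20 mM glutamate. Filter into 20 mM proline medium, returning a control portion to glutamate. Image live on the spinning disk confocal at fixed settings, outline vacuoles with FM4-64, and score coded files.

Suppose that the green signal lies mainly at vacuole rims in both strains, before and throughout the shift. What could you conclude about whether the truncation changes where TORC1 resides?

Mip1 is the fission yeast Raptor, a defining subunit of TORC1, so its fluorescence follows that complex rather than TORC2. Tagging it at its own locus keeps expression under native control, and FM4-64 independently marks the vacuole membrane. Green signal coinciding with that outline therefore places the main visible pool of TORC1 at the vacuole surface.

Could the GFP disturb Mip1 enough to mislead us? Mip1 is essential and the tagged version is the only copy, so exponential growth means that the fusion does its basic job. Both strains also carry the same tag. To hide a real difference, GFP would have to hold Mip1 at a membrane that it would otherwise leave in the mutant, and GFP has no vacuole-targeting activity of its own. A modest effect on signalling would not undo this comparison.

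You could conclude that the Ste12 truncation does not detectably change where TORC1 mainly resides. It is at the vacuole membrane in glutamate and remains there after transfer to proline, over the period imaged. The portions returned to glutamate account for filtration, while the independent cultures and coded scoring support the reliability of the pattern. The missing part of Ste12 is thus not required to bring the bulk of TORC1 to vacuoles or keep it there. Any difference between the strains in TORC1 activity would have to arise without wholesale relocation.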